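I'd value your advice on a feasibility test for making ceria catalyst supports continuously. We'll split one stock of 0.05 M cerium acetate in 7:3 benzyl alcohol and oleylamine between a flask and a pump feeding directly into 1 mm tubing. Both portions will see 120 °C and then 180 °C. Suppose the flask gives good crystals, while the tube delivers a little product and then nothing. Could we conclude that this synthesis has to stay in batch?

A bad lot of precursor would be most people's first thought, but good crystals from the same stock would exclude it.

The difficulty is that your test asks a narrow tube to do two jobs, forming a solid and transporting it. A reaction can succeed at the first and thereby defeat the second, as its own product obstructs the way out. An empty receiver then looks just like failed chemistry.

In your case, ceria would be forming with only the reaction liquid to move it, and that arrangement clogs. You could conclude that single-phase pumping is unsuitable. Rejecting flow altogether would cost you a route about twenty times as productive as a small batch.

This synthesis does run continuously when water is pumped in with it and permitted to boil. The mechanism is inferred, but steam probably keeps the organic droplets advancing while the reaction proceeds within them. A back-pressure regulator might remove that help, so begin without one.

Give your test a third arm, merging 2 mL/min of stock with 1.5 mL/min of water at an unheated T. Use three 3 m lengths, for 120 °C, 180 °C and cooling, with the end secured in a vented vessel behind a hood shield. Expect uniform single crystals shaped like those from the flask, but around 6 nm instead of 3 nm, and base your decision on whether that size suits your catalyst.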